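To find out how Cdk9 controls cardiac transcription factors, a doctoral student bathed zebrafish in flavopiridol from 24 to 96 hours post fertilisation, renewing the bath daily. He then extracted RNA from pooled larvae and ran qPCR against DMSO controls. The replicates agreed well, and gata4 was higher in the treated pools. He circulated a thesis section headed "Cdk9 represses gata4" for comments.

The heading could have the direction backwards. Renewing the bath does not ensure lasting inhibition. Under this regimen, polymerase II Ser2 phosphorylation can recover as Cdk9 protein increases, and gata4 can dip before overshooting. Whether the recovery causes the overshoot is unknown.

The most valuable addition is a collection about three hours after dosing. He should take RNA and protein from both groups then, and daily through the endpoint. He should probe for phospho-Ser2, total polymerase II, Cdk9 and a loading control, normalise phospho-Ser2 to total polymerase, and divide treated values by age-matched DMSO values. The first RNA sample with a quotient well under one indicates the direction. A low final quotient would not rescue the late reading, because transcripts can rebound under continued suppression, as happens in cancer cells on other CDK inhibitors.

Since flavopiridol is not specific, he also needs a knockdown with verified protein loss. Meanwhile, the heading should read "Prolonged flavopiridol exposure raises gata4", with possible kinase recovery and compensation acknowledged beneath it.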